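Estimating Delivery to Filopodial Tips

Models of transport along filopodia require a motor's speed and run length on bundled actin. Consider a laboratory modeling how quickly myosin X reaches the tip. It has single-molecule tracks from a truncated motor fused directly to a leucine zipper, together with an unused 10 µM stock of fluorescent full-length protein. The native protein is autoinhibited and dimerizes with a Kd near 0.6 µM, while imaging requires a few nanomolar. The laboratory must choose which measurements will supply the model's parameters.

Measure the full-length motor, because a fusion that alters dimer geometry can halve speed on bundles and distort predicted delivery. Prepare the chamber, dilute the concentrated stock to several nanomolar, and load immediately, repeating this for every chamber. Equilibrium predicts only about 2% of chains in dimers, but a fresh dilution can retain far more. Neither an assumed off-rate nor autoinhibition excludes useful runs, since an active minority suffices without cargo. Slow dissociation remains unproven, so check whether an aged dilution gives fewer runs. Build the model from the native speeds and run lengths.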